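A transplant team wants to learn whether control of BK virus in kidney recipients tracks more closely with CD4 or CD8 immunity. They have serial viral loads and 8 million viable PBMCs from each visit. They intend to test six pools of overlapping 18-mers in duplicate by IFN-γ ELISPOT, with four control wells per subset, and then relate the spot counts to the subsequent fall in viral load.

**How can one sample supply both predictors?**

Mix the entire sample with anti-CD8 Dynabeads and keep both magnetic fractions. The washed, bead-coated CD8 cells need no additional presenting cells and yield approximately the counts that CD4-depleted PBMCs would. What remains unbound serves for CD4 testing. Bring each fraction to 1.6 ml and plate 100 µl per well, making the sixteen wells each assay requires. Dividing the sample for two depletions would fill just eight each.

**Which choices could make either subset look falsely unimportant?**

Pulling out CD4 cells on beads instead could leave about a third of their spots, as could stimulating them at the CD8 concentration. Meanwhile, CD8 responses to 18-mers can disappear at the CD4 concentration. Stimulate for 24 hours at 3.3 µg/ml per peptide for CD8 and 0.33 µg/ml for CD4.

**What should precede the comparison with viral load?**

The CD4 penalties rest on very little data, and CD8 sensitivity near the detection limit is uncertain. Use known responders to titrate both fractions and to compare bound CD8 cells with CD4-depleted PBMCs. Confirm over 95% CD8 depletion by flow cytometry. Then relate each subset's net spots per 500,000 starting PBMCs to viral decline.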